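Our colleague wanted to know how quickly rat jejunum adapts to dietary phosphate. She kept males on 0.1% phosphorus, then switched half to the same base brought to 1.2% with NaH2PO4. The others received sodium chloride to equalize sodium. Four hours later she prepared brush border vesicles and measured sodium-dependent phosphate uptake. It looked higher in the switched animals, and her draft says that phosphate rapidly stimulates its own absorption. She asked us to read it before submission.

Adding a dihydrogen salt and controlling for sodium is customary, but it leaves acidity uncontrolled. Her supplement carries roughly 280 mmol of acid per kilogram of food, and sodium chloride supplies no equivalent. A paradoxical rise obtained this way cannot be credited to phosphate without a pH-matched diet. We recommend the following repeat.

1. Blend dibasic and monobasic salts. The dibasic molar fraction is 1/(1 + 10^(pKa − pH)), with an effective pKa near 7. For pH 7.2 and 1.2% phosphorus, start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram.

2. Measure the finished blend and the base in identically prepared water slurries, and adjust until their pH agrees. These first two steps matter most.

3. Calculate and balance sodium and potassium, since the blend supplies nearly 2% potassium. Check urine pH and blood bicarbonate, because foods of equal pH can still impose different acid loads.

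4. Use one feeding schedule and one interval before sampling, as timing can alter the apparent response.

5. Weigh the food eaten on the switch day and calculate phosphorus intake. Rats may eat considerably more of the low-phosphate food.

6. Confirm that high phosphate lowers renal uptake and raises urinary phosphate. Measure transport itself, since transporter abundance may not follow it.

7. Run the low-phosphate, acidic high-phosphate and pH-matched high-phosphate diets together, with cations controlled. A rise confined to the acidic diet implicates the formulation, while a rise with both supports phosphate.

The rise may well disappear with matched food, but the evidence is limited, results differ between labs, and no mechanism is established. The last step lets her check in her own animals. Meanwhile, the draft should report an effect of an NaH2PO4-supplemented diet on vesicle uptake. It should make no claim about total absorption, because vesicles reveal nothing about the paracellular route.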